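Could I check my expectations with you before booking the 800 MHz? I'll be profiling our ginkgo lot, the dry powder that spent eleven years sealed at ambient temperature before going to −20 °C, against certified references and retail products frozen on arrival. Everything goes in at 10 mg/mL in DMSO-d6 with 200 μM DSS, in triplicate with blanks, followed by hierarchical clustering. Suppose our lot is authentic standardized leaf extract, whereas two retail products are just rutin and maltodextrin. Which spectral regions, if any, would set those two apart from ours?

Your lot's eleven years at ambient temperature deserve a thought, since oxidation or glycoside hydrolysis could alter its profile. Both are slow in a sealed, dry powder, though, and the terpene trilactones are robust. You might see somewhat more aglycone, but erasing this contrast would require losing the trilactones and most of the flavonoid diversity, which is very unlikely.

The solvent also matters, because DMSO picks up water and preserves hydroxyl signals. Moisture will change the peak near 3.3 ppm and can shift or broaden hydroxyls, but it will barely affect the diagnostic carbon-bound protons. Exclude water, residual DMSO at 2.50 ppm and the DSS signals, including its methylenes, using your blanks.

You should see clear differences in several regions. At roughly 6 to 8.2 ppm, the two products will show only rutin's simple pattern, near 6.2, 6.4, 6.85 and 7.55 ppm. Yours will add kaempferol and isorhamnetin glycosides, notably around 7.8 to 8.1 ppm, and trilactone singlets around 6.0 to 6.3 ppm. Maltodextrin will dominate their spectra at 3.0 to 3.8 and 4.4 to 5.6 ppm. At 0.8 to 3 ppm, yours will be much richer, including trilactone tert-butyl singlets near 1.0 to 1.1 ppm, while theirs will show little beyond the neighbouring rutin rhamnose doublet near 1.0 ppm. Both will have flavonol 5-OH signals near 12.6 ppm, so their presence alone won't discriminate. The two products should cluster apart from your lot and the authentic extract references.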